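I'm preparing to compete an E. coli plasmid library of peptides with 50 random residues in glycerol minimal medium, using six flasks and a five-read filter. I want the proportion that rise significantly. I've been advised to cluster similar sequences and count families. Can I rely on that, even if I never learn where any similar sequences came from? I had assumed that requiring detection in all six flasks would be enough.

Yes. Counting families stops a group of relatives from being treated as many independent successes or failures, and it is appropriate whatever produced them. Mutation during growth, nonrandom library construction and recurrent PCR or sequencing errors are all possible sources, and you needn't choose among them.

Requiring six detections won't do that job. Relatives can pass the filter in every flask, and the largest family can make up about a fifth of what you keep. If they have similar fitness, counting them separately lets that family sway the rate and narrows the interval.

Calculate pairwise Hamming distances, including mutations in the constant flanks. Apply single linkage at cutoffs from 6 through 29 and settle on one with stable membership. Tabulate the family sizes and the hits within the largest ones. Then take the member with the greatest 1/SE² from each family, and count how many of these rise significantly.

A five-read filter can leave only about one peptide in a thousand, so label your answer as a rate among detectable families. Give both totals, and use rising representatives out of total families for the rate and its interval.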